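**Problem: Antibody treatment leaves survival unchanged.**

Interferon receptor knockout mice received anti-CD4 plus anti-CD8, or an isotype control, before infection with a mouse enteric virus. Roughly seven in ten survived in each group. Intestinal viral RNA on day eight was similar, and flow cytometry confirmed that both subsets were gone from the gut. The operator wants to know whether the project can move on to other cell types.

**Cause:** Such data can arise when T cells matter little, when groups are too small, or when losing both subsets hides the harm of losing one. A subset left alone may damage tissue, so doubly depleted animals can outlive singly depleted ones. This reversal is known from one immunodeficient model and absent from several others, so test for it in yours.

**Remedy:**

1. Repeat with isotype, anti-CD4 alone, anti-CD8 alone, and the mixture side by side. This is the essential change. Size the groups for single depletions, allowing about 25 each for a drop of nearly fifty percentage points and 70–80 for one of about twenty-five.
2. Keep depleting through recovery, weigh daily, and assay gut virus near day 21. Day eight can miss delayed clearance, although late samples represent only survivors.
3. Test each treatment against isotype by log-rank at 0.05/3. Compare the mixture with each antibody alone, correcting those tests too.
4. Follow up any change in survival, recovery, or clearance. Move on only if all three treatments' confidence intervals rule out meaningful effects.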